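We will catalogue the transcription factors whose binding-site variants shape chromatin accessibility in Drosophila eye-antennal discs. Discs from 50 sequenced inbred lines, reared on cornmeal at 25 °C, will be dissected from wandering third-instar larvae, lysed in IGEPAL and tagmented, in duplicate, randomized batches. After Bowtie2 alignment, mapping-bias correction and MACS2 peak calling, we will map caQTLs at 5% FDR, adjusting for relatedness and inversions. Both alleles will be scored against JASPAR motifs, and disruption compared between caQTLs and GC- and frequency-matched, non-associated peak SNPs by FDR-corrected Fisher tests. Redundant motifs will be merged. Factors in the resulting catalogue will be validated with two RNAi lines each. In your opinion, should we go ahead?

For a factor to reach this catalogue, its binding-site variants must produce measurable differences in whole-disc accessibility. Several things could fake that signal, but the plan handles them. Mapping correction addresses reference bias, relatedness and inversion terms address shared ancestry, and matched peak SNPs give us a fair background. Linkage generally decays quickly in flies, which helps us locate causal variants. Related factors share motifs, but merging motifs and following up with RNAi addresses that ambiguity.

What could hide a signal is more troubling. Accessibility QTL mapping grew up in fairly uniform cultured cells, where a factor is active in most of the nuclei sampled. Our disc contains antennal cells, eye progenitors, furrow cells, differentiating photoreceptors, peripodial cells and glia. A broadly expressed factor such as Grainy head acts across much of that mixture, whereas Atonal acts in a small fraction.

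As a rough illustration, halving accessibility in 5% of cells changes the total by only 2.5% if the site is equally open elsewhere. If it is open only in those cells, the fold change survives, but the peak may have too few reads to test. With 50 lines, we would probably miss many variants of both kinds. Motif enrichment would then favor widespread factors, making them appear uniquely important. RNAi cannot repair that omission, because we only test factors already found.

No motif analysis will recover variants we never detect, but what happens to the cell-type-specific caQTLs we do find? The pooled Fisher test mixes them with caQTLs from every other cell type, and counts motif matches in peaks where the factor never acts. A few dozen real disruptions could vanish against that background, yet stand out among the regions open in the relevant cells. This second loss is avoidable, and we only need to know which regions those are.

We should go ahead with one change. We take region sets for each cell type from single-cell ATAC of third-instar eye-antennal discs, not necessarily from our lines, and test disruption within each as well as in the pool. Both caQTLs and control SNPs must come from the same set, so that its normal motif content cancels out, and FDR correction should cover all motifs and sets.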